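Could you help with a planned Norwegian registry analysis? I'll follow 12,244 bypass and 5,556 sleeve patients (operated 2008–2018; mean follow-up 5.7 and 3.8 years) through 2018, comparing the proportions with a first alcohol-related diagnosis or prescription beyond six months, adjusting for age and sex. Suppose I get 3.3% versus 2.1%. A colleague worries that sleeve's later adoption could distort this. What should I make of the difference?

Comparing proportions makes sense to me in a closed cohort where everyone is watched for the same length of time, as in a trial with a fixed endpoint. It relies on each person having an equal opportunity to be diagnosed. Your registry lacks that property, because observation stops in 2018 and sleeve patients entered later. Adjusting for age and sex does not restore the missing years.

I want to know whether that imbalance is large enough to explain a ratio of 3.3 to 2.1, or about 1.57. Assuming your follow-up means run from surgery, removing the first six months leaves 5.2 and 3.3 years at risk, a ratio of 1.58. That is enough to explain all of it. Roughly 404 bypass events over 63,700 person-years and 117 sleeve events over 18,300 both come to about 6.4 per 1,000 person-years. The rate ratio is about 1.0, with a rough 95% interval of 0.8 to 1.2.

I also wonder whether those years are interchangeable, since crude rates assume a steady hazard. Alcohol problems can emerge several years after surgery, a period that bypass patients contribute more of, and recording or prescribing may have changed over the decade. These could move the estimate either way, but they would have to favour bypass substantially to conceal a true 57% excess, and late onset would do the opposite.

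So I think your colleague is right: 3.3% versus 2.1% is what equal rates would produce with this follow-up, and I would not read it as higher risk after bypass. I would use a Cox model on time since surgery, starting at six months, censoring at death, emigration or the end of 2018, and adjusting for age, sex and operation year. I would also compare cumulative incidence at three and five years, using years when both operations were common. I expect a hazard ratio near 1, though a modest difference remains possible.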